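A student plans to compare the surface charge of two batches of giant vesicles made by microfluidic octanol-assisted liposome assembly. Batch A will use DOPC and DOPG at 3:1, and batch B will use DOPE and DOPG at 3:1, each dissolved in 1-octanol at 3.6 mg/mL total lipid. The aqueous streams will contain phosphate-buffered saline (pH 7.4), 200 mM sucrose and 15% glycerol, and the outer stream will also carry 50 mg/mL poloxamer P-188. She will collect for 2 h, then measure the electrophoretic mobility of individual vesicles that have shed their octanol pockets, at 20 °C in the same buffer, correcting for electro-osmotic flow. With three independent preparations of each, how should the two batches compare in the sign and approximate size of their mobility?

Both batches should have negative mobilities of similar size, moving towards the positive electrode at very roughly 1 μm/s per V/cm.

At pH 7.4, DOPC and DOPE are essentially neutral zwitterions, while DOPG carries one negative charge. Each membrane therefore contains about 25% charged lipid. DOPE packs slightly more tightly, so batch B may be marginally more mobile. In this salt, both should have zeta potentials of roughly −30 mV, and the viscous medium will slow both alike.

Could the departing octanol carry away one lipid preferentially? All three have identical oleoyl chains, which limits that selectivity, although their headgroups could cause some bias. Mobility also rises less than proportionally with charge at this density, so a shift from 25% to 30% DOPG would change it by only about 10–15%, as a rough estimate. A large difference would require strong sorting in one batch, and a change of sign is implausible. The two batches should therefore give broadly overlapping mobility distributions.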